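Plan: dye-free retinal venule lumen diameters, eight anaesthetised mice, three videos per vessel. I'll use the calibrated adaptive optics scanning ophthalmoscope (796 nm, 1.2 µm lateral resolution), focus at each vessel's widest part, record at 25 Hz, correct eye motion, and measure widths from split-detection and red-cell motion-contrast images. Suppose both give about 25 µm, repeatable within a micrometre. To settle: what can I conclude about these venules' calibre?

Consider what the mouse experiences between induction and the last video. It lies still, tends to lose heat, and may breathe more shallowly, while the anaesthetic alters its blood pressure and vascular tone. Isoflurane tends to dilate vessels, and ketamine with xylazine has different circulatory effects. The venules respond to the resulting flow and pressure, so their width could differ from the awake value by roughly a few micrometres. That would matter for a claim about awake animals, but your measurement is of anaesthetised ones. Keep them warm and record the agent and time since induction. Substantial drift during recording would have appeared as disagreement between successive videos.

The retina also sits under the beam throughout focusing and acquisition. Visible stimulation can increase blood flow, but mouse photoreceptors are very insensitive at 796 nm. At ordinary imaging powers, neither stimulation nor heating is likely to change the calibre appreciably, and there is no injected dye to disturb the circulation.

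A red cell passing through the venule tends to stay slightly away from the wall, so motion contrast can miss a thin plasma layer. That layer is roughly a micrometre or so on each side, and cells make excursions into it over the course of a video. Split detection can show the wall boundary without relying on cell movement, so its agreement argues against a large missing margin, provided you mark the inner edge. The vessel also spans about twenty resolution elements, leaving little room for blur to produce a large error.

You can conclude that these venules have a lumen diameter of about 25 µm at the measured sites under your anaesthetic conditions, with both dye-free methods in agreement. Report the one micrometre as repeatability, since absolute accuracy also depends on calibration and edge placement and may be somewhat looser.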